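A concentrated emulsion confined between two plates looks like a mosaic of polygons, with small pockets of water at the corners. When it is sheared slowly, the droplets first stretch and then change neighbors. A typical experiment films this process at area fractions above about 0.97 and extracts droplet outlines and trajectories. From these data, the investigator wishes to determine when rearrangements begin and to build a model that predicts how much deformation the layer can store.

The length at which a contact fails must be measured. Classical geometry places a neighbor exchange, or T1, at the moment two corner junctions touch. Their centers are then ℓ = α√((1−φ)/ρ) apart, where φ is area fraction, ρ is droplet number per area, and α ≈ 2.0 for identical, ordered droplets.

Slow driving, however, does not ensure that each contact shrinks slowly. A contact can vanish suddenly while its flat part is still about one junction width long. This also happens between non-adhesive droplets, so it is no proof of adhesion. Expect a cutoff around twice the classical one, and expect uncorrected models to yield too late.

Take one junction width of flat contact as a first estimate, and refine it as follows.

1. Track flat length, junction width and junction center separation through many events. Define the threshold where rapid collapse starts, and test it at different frame rates and shear rates.
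2. Determine φ at the equatorial plane in every recording. Mixtures with strong adhesion differences can compact during cycling.
3. Connect droplet centers into triangles. Each has an elongation tensor Q, directed along its long axis, of magnitude ln(aspect ratio)/2. Take the area-weighted mean.
4. Divide the time average of dQxx/dt, following the flow, by that of the pure shear rate Vxx. This gives the reversible fraction f.
5. Fit f = 1 − 0.5 exp[(q−Q*)/λ], with q = sign(Vxx)Qxx, to obtain the yield elongation Q* and width λ. Verify that integrating dQxx/dt = fVxx reproduces the shapes.
6. Run quasistatic vertex simulations at several cutoffs, matching polydispersity and strain amplitude. Choose α to reproduce Q*(φ), and compare with step 1.

Polydisperse simulations become unreliable beyond ℓ√ρ ≈ 0.3. For α = 4.4, packings below about 0.995 therefore require direct imaging. The yielding analysis also fails when shear outruns droplet relaxation. Evidence for early collapse is limited to one emulsion system, its mechanism is unknown, and fitted α values depend on the model, so each new material or confinement needs its own calibration.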